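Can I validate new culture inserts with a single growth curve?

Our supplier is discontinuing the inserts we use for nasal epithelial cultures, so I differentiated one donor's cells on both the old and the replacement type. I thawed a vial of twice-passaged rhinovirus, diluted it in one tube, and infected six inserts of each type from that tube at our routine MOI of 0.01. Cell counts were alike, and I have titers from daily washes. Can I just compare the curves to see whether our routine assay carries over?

Equal infectious doses from different virus stocks can contain unequal numbers of defective interfering particles. That matters when, for example, a passaged isolate is compared with a plasmid-rescued virus, because one can look less fit at MOI 0.01 purely through its preparation. Such comparisons need a series at 0.001, 0.01 and 0.1, with a deficit seen only at higher doses treated as a probable stock artifact.

All your inserts, however, were infected from one tube at the same dose. Whatever defective particles it held went equally to both groups, so no difference between stocks exists to confuse the result. You also tested the very dose your assay uses.

Go ahead with the ordinary comparison. Fit log titer against insert type, time and their interaction, with a random effect for each insert. Report the difference at each time with its confidence interval, and judge those intervals against the largest shift your assay can tolerate. If they fall within it, the data support switching inserts. You do not need extra doses.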